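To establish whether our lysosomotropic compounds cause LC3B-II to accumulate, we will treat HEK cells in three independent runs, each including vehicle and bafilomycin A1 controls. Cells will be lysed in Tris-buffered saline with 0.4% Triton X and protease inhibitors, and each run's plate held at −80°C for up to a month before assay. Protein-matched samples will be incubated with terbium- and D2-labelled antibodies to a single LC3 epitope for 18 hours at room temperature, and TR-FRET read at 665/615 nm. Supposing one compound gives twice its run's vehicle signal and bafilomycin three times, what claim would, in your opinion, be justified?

With both antibodies directed at one epitope, the signal depends on neighbouring LC3-II molecules staying clustered, so it is natural to wonder about freezing the lysates. However, a month at −80°C with one thaw is mild handling, and each plate carries its own controls through the same storage. Any loss would tend to narrow the differences, and a threefold bafilomycin response shows that the assay still detects accumulation.

Provided the doubling holds across the three runs, you can claim that the compound causes LC3B-II accumulation, giving twice the vehicle signal against three times for bafilomycin. That answers your question and is consistent with lysosomal inhibition, although accumulation alone does not establish the mechanism.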